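Point mutants are meant to reveal whether binding RNA caps slows influenza polymerase in the nucleus. One does move faster, but it also loses association with a host enzyme, which probably contributes. Another loses cap binding, keeps that partner, and moves normally.

My other reading concerns a DNA polymerase whose loop seems vital when deleted. The customary deletion also clips off a hinge residue that contacts DNA, and sparing that residue preserves activity. In both cases, collateral damage inflates the target's apparent role.

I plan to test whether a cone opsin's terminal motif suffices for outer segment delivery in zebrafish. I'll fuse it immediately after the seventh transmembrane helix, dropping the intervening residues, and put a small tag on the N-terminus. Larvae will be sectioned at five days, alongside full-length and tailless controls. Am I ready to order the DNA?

Those intervening residues could hold my own collateral damage. Any lysine or arginine beside the membrane would match the hinge or the host contact, since it probably helps seat the helix. Losing it might trap the opsin in the endoplasmic reticulum (ER), and I'd wrongly declare the whole stretch necessary. That happens with mouse rhodopsin, but for this opsin it's only a suspicion.

Before ordering, I'll locate the first native basic residue past the helix and add two constructs restoring it, one with the motif and one without. ER exit may need both. If only the combination reaches outer segments, even partly, my flush junction was probably masking the motif. If it remains stuck too, I'll restore larger elements separately.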